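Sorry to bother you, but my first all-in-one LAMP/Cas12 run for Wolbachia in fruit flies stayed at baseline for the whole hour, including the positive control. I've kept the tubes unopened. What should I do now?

Keeping them shut was right. First find out whether amplification or detection failed. My bet is detection, especially with ordinary LbCas12a, which dies at LAMP temperatures.

Away from your setup area, open the positive and no-template controls and add 1 µL of each to 20 µL of fresh Cas12, guide and reporter. Incubate for 30 minutes at the enzyme's preferred temperature, alongside synthetic target.

If the positive lights up and the blank doesn't, LAMP worked. Next time, add Cas12a after amplification, or use AapCas12b with its own guide at 60 °C.

If only synthetic target glows, run LAMP alone with dye and fresh control DNA, and confirm that the amplicon contains your guide site and PAM. If nothing glows, check the reader channel, then the guide, reporter and enzyme.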